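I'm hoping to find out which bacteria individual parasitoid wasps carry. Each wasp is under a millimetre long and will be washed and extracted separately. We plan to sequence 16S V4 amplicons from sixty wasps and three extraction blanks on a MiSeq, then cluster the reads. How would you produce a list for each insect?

With so little template, a taxon can miss all three blanks and still come from reagents, because minor contaminants appear haphazardly. Use a threshold within each wasp.

Run five PCRs from a single blank extract. If a dominant contaminant is common to them, delete clusters with fewer than 50 reads and collect the top five contaminants from each extraction blank. In each wasp, divide every taxon's count by that of the most abundant listed contaminant there.

Ratios above 1 pass. Ratios from 0.2 to 1 are likely, provided the taxon is in no blank. Lower ratios fail, which will cost you some scarce real associates.

Since 0.2 may not suit your kit, calculate ratios to the top contaminant in each blank replicate too. Set the boundary where sporadic taxa rapidly become numerous, and test it on a diluted, staggered mock community.

If blanks share no dominant contaminant, or a wasp lacks all those listed, use qPCR. Accept heavily colonised wasps' profiles. For lightly colonised ones, repeat the PCR and retain only consistent taxa that controls cannot account for.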